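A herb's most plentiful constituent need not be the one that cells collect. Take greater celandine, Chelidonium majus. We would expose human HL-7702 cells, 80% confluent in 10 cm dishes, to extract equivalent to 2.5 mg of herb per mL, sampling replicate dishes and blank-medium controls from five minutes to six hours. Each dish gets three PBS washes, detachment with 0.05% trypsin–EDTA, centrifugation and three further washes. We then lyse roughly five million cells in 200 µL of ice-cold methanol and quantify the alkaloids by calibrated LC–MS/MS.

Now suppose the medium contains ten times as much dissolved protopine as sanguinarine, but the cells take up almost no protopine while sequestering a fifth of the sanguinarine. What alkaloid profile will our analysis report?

We measure what stays with the cells. If the medium starts with 100 units of sanguinarine and 1,000 of protopine, the cells collect 20 units of the first and almost none of the second. Could medium trapped between the cells upset that ranking? We would need to carry over 2% of it for protopine to draw level. Even if each wash left roughly a tenth behind, our six washes would leave only about a millionth, so carryover is negligible. As uptake proceeds, we will therefore report a profile in which sanguinarine far exceeds protopine, with protopine at trace levels or undetectable despite its tenfold excess in the medium.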